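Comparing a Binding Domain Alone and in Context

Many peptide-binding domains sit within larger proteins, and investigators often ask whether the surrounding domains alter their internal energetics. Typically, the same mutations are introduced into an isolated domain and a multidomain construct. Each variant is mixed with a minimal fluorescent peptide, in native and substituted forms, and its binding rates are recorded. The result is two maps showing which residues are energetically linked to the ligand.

Before interpreting differences between the maps, measure both again with a peptide lengthened by its native residues. Each map describes a complex of protein, ligand, and label. With a longer ligand, prominent distal couplings may disappear and the maps may converge. Neither similar affinity nor recurrence at a second peptide position rules this out.

At minimum, repeat the cycles to be interpreted and several near-zero controls. Derive each dissociation constant as koff/kon for a single conformation. The coupling is RT ln[(Kp × Kl)/(Kw × Kpl)], where w denotes the unmutated pair and p, l, and pl denote mutation of protein, ligand, and both. Under this convention, synergistic weakening is negative.

Subtract isolated from multidomain couplings, carry the replicate errors through, and compare lengths. Persistent differences support a role for the surrounding domains, while those that vanish are ligand-specific. If only one peptide was used, name its length and label in the conclusion and make no residue-level claims of rewiring.

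This behavior has not been widely surveyed. Because extension also displaces an end label, distinguishing the two causes requires moving the dye or using unlabeled competitors of both lengths.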